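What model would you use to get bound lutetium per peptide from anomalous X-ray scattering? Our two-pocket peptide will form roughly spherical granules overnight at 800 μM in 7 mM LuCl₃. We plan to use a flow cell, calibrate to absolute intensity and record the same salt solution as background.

You're inferring one constituent from everything an aggregate collects, and whatever else gathers there can pad the figure. Seaweed chemists who weigh a calcium precipitate as pure alginate overestimate their yield, because it includes other substances.

Your padding is probably lutetium salt accumulated within the granules, which survives background subtraction. A homogeneous sphere treats it as peptide-bound, and could make two ions look like twenty.

Use spheres containing water, a peptide–lutetium phase and an independent LuCl₃ phase, with separate densities and volume fractions for the last two. Read the stoichiometry from the peptide phase only. The fit cannot apportion metal uniquely, so keep its bounds realistic and verify the ratio on washed pellets, using ICP-OES for lutetium and ultraviolet absorbance for peptide.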